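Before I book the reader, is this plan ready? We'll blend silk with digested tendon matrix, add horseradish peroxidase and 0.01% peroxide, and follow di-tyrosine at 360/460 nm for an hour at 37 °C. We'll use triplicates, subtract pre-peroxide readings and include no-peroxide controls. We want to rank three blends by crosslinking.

Neither reference shows what the reaction does to your material's own signal. When a process removes background while making product, the changes partly cancel. Bacteria that pale their wood-derived broth can appear not to grow, because the sterile blank stays dark.

Your matrix could be that broth. Meniscus matrix dims for about ten minutes with both reagents, more at higher peroxide. For tendon that's only a suspicion, but it could push matrix-rich blends unfairly down your ranking.

Add silk-only wells and matrix-only wells at every concentration, with both reagents, and read at least every five minutes. If the matrix never dips, keep your subtraction. If it does, zero those wells at the minimum and report the drop. Then compare each blend with the sum of its parts, since mixing may change their behaviour.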